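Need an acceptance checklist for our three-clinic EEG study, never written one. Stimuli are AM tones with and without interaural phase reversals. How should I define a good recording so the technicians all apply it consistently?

Define a good recording by correct stimulus delivery, low noise and enough clean data, using a one-page form with a measured value and pass or fail for each item. Don't require a response to the phase reversals, because that would exclude the people with poor binaural processing. I'd start with the limits below.

Before recording, require clear otoscopy, a recent audiogram meeting your inclusion criteria, and a daily check of left and right channels and triggers. Levels should be within 2 dB of target and 1 dB between ears on a monthly coupler check. Verify acoustic polarity then and after any equipment change, since one inverted earphone shifts interaural phase by 180 degrees. Impedances should be below 5 kilohms for passive electrodes, or within the manufacturer's limit for active ones.

During recording, require the same montage, filters and sampling rate (1,000 Hz or more), with conditions interleaved. Keep participants awake with a silent subtitled film and log alertness every block, because drowsiness shrinks these responses.

Before removing the electrodes, confirm that trigger counts match, all essential channels work, and no more than 10% of the others are bad. Require at least 75% of epochs within ±100 µV after filtering, and five clean minutes per condition. Also cap the noise in bins beside your response frequencies, at about a third of the typical pilot response amplitude. A shared script should make these decisions. The response to the AM in the no-reversal condition is a useful positive control, but its absence should prompt review rather than rejection.

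Keep those noise bins off multiples of the reversal rate, where the response to regular reversals has harmonics. One can also land on the AM rate and may inflate a response near 40 Hz, so don't require equal AM responses across conditions. If you want that check, modulation near 80 Hz is safer because the harmonics are weaker there.

For failures, have technicians fix the cause, repeat the block once, and keep both files. Someone blind to group should settle borderline cases.

Pilot about five people per clinic, ideally including two who visit all three, then freeze the limits. Have every technician score the same ten recordings, rewrite any item they disagree on, and compare failure rates across sites monthly.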